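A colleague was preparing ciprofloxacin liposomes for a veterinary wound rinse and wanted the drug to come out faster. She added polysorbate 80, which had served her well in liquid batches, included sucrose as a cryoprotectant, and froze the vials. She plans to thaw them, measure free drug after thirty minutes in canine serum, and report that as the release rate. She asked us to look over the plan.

Inspect those vials first, because polysorbate 80 can agglomerate these liposomes on freezing despite sucrose. Test-freeze polysorbate 20 or Brij 30 instead, rejecting deposits or growing turbidity. Even these mainly add an initial burst. Freezing crystallizes the trapped drug, which then releases at roughly half the unfrozen rate, and a single reading hides that. Measure percent free drug at zero and thirty minutes, and report R0 separately from 100 × (R30 − R0)/(100 − R0). The evidence covers one formulation, so include unfrozen and surfactant-free frozen controls. For faster release throughout, avoid freezing.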